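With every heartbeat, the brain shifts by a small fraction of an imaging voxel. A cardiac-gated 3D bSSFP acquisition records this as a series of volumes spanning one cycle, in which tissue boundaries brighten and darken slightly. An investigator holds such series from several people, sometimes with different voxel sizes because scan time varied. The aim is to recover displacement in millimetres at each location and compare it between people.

Suppose that tissue keeps its brightness as it moves, so I(x,t) = I₀(x − u). A local oriented filter then gives a response R = A·exp(iφ) whose phase shifts with displacement u. Defining Δφ as reference phase minus current phase gives, to first order, Δφ = ∇φ·u. This is the basis of phase-based optical flow.

Displacement is therefore effectively a ratio of temporal phase change to spatial phase gradient, and blurring need not reduce a ratio. Moreover, voxels mixing tissue and cerebrospinal fluid may violate constant brightness, adding false motion. Any error in voxels also grows in millimetres with voxel size.

These explanations are untested, but qualitative evidence indicates that voxels above about 1.8 mm can inflate estimates despite matched matrix and physical smoothing. No correction factor is established. Hence, acquire everyone at one resolution between 1.2 and 1.8 mm. Before pooling resolutions, image one person at each and judge the discrepancy against scan-rescan variability.

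The computation follows from the model.

1. Filters depend on matrix size, so pad to a common matrix. Update the spacing if padding in k-space.
2. Each orientation constrains one direction, so obtain R from a six-orientation complex steerable pyramid.
3. Motion is periodic, so concatenate five copies of the cycle and retain harmonics one to four of Δφ.
4. R oscillates rapidly, so remove its carrier k using S = R·exp(−ik·x), then evaluate ∇φ = k + Im(conj(S)∇S)/A².
5. Weak responses have unreliable phase, so minimize Σ W·A²(∇φ·u − Δφ)² across orientations, the two finest levels, and a Gaussian window W, starting at σ = 6 mm. Multiply u by the spacing.
6. Linearization requires small shifts, so exclude structures exceeding 1.5 voxels.

Keep levels and bands that look coherent when amplified individually, widen σ until the field settles, and freeze those choices. Note heart rate and global flicker, which can affect amplitude. The result is apparent displacement, to be checked against DENSE or time-integrated phase-contrast velocity.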